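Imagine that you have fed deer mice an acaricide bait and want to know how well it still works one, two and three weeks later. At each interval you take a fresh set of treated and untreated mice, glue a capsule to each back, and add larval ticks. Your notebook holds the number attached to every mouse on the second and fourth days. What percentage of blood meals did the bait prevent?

Most of you would subtract day 4 from day 2 and call the difference successful feeding. But suppose one larva fills and drops off while a hidden neighbor swells into view. Your difference is zero, and a tick has escaped. Add the feeders you never saw and the corpses still anchored in the skin, and partial protection can look perfect. The exaggeration may be ten points or more, though the evidence is too thin to supply a correction factor. You can check by measuring both ways.

So catch what falls. Give about ten mice per group 40 larvae each, and cage them singly above water. Search twice daily from infestation through day 4, and longer if feeding continues. Efficacy is 100 × (C − T) / C, with C and T the mean replete larvae per control and treated mouse. Keep those larvae about eight weeks and calculate again with nymphs.

Finally, your replicate is the mouse. Report how many yielded survivors and measure their individual plasma levels, along with those of the other treated mice, because one underdosed animal can explain every failure.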